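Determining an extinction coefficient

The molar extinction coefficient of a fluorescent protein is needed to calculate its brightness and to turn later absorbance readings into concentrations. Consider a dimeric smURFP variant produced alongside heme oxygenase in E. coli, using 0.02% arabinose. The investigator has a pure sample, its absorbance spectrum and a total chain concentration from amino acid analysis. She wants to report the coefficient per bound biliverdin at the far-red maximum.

The coefficient is ε = A/(l × c × f), where A is absorbance, l is path length, c is molar chain concentration and f is the fraction of chains carrying biliverdin. It is tempting to set f to 0.5, following the published one chromophore per dimer. However, f depends on expression level, probably because rapid synthesis exceeds the cell's biliverdin supply. Strong induction may load only a fifth of chains, making the calculated ε less than half its true value. Weak induction can load most chains and reverse the error.

1. Grow cultures at the usual arabinose concentration and at one tenth of it, here 0.002%. This change offers the largest gain in loading. Purify both.
2. Analyse each by denaturing intact-protein LC-MS. Sum spectra over the elution of both the empty (apo) chain and the loaded (holo) chain, which is about 583 Da heavier.
3. Calculate f = holo/(apo + holo) from deconvoluted intensities, assuming similar ionization. A dimer averages 2f chromophores, so f above 0.5 implies doubly loaded dimers. Judge the preparations by occupancy as well as yield.
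4. To approach saturation, shake the weakly induced protein at 40 µM with 400 µM biliverdin in PBS containing 10% fetal bovine serum for 24 hours at 37 °C. Repurify the His-tagged protein on nickel resin to remove serum and free pigment.
5. Measure f, c and A again. The apo peak should shrink, and chromophore absorbance per unit protein should rise. Calculate ε from these final values.

The evidence for these loading levels is narrow, so each variant, strain and promoter needs its own titration. Saturation from poorly loaded starting material is unproven, and extra biliverdin may not rescue variants unable to attach it, such as monomeric smURFP. Denaturing MS also cannot count noncovalently bound chromophore, which is released on unfolding.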